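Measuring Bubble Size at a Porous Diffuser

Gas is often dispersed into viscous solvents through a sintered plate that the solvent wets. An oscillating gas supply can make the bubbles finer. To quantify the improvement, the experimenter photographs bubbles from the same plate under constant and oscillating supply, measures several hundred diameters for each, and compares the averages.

Complete all constant-flow measurements first, starting from a clean, dry plate. Only then apply oscillation at equal mean outlet flow, and calculate the reduction as 1 − (oscillatory mean / initial mean).

The order matters because oscillation leaves the plate producing steady bubbles some 25–45% smaller, probably by wetting its pores. This persists for half an hour and perhaps until drying. Alternating the modes, or warming up with the oscillator, thus understates the improvement. Evidence across equipment is sparse, so check your own plate by measuring constant flow again afterward, keeping those values separate.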